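**Fix deep-rough Shigella sonnei before staining its capsule**

When measuring an amino-bearing capsule by flow cytometry, it is natural to stain live cells, since formaldehyde reacts with amino groups and might destroy the epitope. In deep-rough S. sonnei 53G ΔgalU, fixed cells stain better. This strain lacks LPS-linked O antigen but makes a group 4 capsule of the same Phase I polysaccharide, which carries free amino groups. Formalin-fixed cells bind rabbit polyclonal Phase I antiserum strongly, while live cells stain variably and much more weakly. Binding stays specific, and fixed polymer-negative cells remain negative. Fixing only after staining does not rescue the signal.

Fix before washing and staining. Grow cells to OD600 0.5, collect them, and dilute to 2 × 10^7 CFU/mL in 0.5% formalin in PBS. Agitate overnight at room temperature.

Wash, then stain with Phase I antiserum at 1:5000 for one hour at 4°C. Wash in PBS with 1% BSA and add fluorescent secondary antibody for one hour on ice. Wash again, post-fix in 4% formalin in PBS for 20 minutes on ice, and report mean fluorescence minus that of the secondary-only control.

A possible explanation, which isn't established, is that loose capsule comes off live cells during handling and formaldehyde cross-links it in place through its amino groups, though fixation might instead let antibody reach periplasmic polymer.

Include a polymer-negative strain and an unrelated antiserum as controls. Before attributing the extra signal to surface capsule, check that fixed cells exclude an antibody against a periplasmic protein, using permeabilized cells as a positive control.

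The benefit is known for this strain, antiserum and fixation recipe. Fixing first is also the place to start in other deep-rough strains whose capsules carry free amino groups. Don't assume that it helps capsules without those groups, or that a monoclonal antibody's epitope will survive it.

Live staining still works for wild-type S. sonnei, which has LPS-linked O antigen and stains with antisera raised against O antigen-bearing outer membrane particles, although that signal does not distinguish capsule from LPS.

In a deep-rough strain with an amino-bearing capsule, don't take weak live staining to mean that capsule is absent. Fix in 0.5% formalin first, then wash and stain.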